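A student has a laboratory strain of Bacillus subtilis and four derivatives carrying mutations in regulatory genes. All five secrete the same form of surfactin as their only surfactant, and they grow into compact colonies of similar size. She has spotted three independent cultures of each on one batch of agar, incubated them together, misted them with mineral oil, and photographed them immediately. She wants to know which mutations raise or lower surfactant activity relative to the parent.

Question 1. Under what circumstances can oil halos put strains in the wrong order?

Answer. The risk arises when the strains make chemically different surfactants. A halo depends on how far the molecules move as well as on their activity. Staphylococci with different phenol-soluble modulins, for instance, can be misranked, apparently because the less soluble peptides remain close to the colony. For such a collection, one also measures how widely drops of colony extract spread on Parafilm, since that test involves no travel over agar.

Question 2. Does that concern apply to these five strains?

Answer. It does not, because they all secrete the same molecule. Its solubility and mobility are shared by parent and mutants, and the agar and growth conditions are also matched. No strain can gain a wider halo by having a more mobile product. A reproducibly wider halo can therefore be read as greater secreted activity, and the student can answer her question from the photographs she already has.

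Question 3. How should she complete the comparison?

Answer. She should carry out the ordinary halo analysis. First, she sets the scale on each photograph. Second, she measures from the colony edge to the halo edge, which keeps the colony's own diameter out of the result. If she takes several readings around one colony, she averages them into a single value for that culture. Third, she calculates each strain's mean and variation across its three independent cultures. Fourth, she compares each mutant with the parent and orders the strains, treating differences within replicate error as ties.

Finally, she reports each mutant as showing increased, decreased or indistinguishable activity under these conditions. She gives the results as halo widths, because the assay does not measure concentration, and a halo twice as wide need not mean twice as much surfactin.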